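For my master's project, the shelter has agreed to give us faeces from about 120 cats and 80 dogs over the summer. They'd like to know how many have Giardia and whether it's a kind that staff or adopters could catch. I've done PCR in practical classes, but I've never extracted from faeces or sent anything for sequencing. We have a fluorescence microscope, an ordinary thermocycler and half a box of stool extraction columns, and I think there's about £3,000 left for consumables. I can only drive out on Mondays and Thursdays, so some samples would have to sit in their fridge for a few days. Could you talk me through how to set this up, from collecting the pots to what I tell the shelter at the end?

I'd screen everything by direct immunofluorescence, then extract and sequence only the positives, planning for roughly 30 to 50. Allow about £1,400 for antibody and slides, £600 for extraction and PCR, £500 for sequencing and £500 for pots and repeats, but get quotes first. Arrange ethics approval and a risk assessment, then pilot ten samples and a known positive.

Ask for one fresh, walnut-sized sample per animal, without preservative, labelled with ID, date, species, age, pen, stool consistency and recent treatment. Include healthy animals and avoid shared litter trays. Three or four days in the fridge is fine, so your schedule works. Bring them back in a cool box.

On arrival, freeze two 200 mg portions at minus 20. Concentrate 1 to 2 g by centrifugal flotation in zinc sulphate (specific gravity 1.18), wash and stain, checking that your microscope has a FITC filter. Cysts are bright green ovals about 8 to 14 µm long.

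Before using the columns, crack the cysts by bead beating or five freeze-thaw cycles, and include a blank in each batch. Run published nested PCRs with positive and water controls, keeping setup away from PCR products. Start with the sensitive SSU rRNA PCR, covering the 5′ positions that distinguish assemblage F, then always add both β-giardin and gdh. Each can favour one assemblage in a mixture, so even clean, matching SSU and β-giardin reads can hide assemblage B. The bias may vary with primers, so check yours on known DNA mixtures.

Expect failures, especially at gdh. Try diluting the DNA 1:10 and adding BSA to relieve inhibition. Send single bands for Sanger sequencing with each inner primer (most providers offer cleanup), and compare the trimmed reads with assemblage references. Treat repeatable disagreement between loci as probable mixed infection.

Give the shelter separate cat and dog prevalences with 95% confidence intervals, say how many couldn't be typed, and explain that single samples miss some infections. Assemblages A and B can infect people, so count a repeatable finding at any locus, although it doesn't prove transmission. C and D in dogs and F in cats pose little human risk, but report "no A or B detected" only if all three loci worked, and otherwise "undetermined". Give the number carrying A or B as a minimum, alongside the number undetermined. Whatever you find, recommend handwashing, gloves and prompt faeces removal, and leave treatment to their vet.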